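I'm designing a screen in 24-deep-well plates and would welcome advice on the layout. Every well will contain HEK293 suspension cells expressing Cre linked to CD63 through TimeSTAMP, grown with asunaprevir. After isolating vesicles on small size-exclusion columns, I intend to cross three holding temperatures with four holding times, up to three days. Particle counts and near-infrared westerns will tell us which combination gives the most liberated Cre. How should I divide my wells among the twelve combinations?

Spend those wells on how the vesicles are made. All twelve combinations are likely to show fusion with barely any free Cre, because inhibitor-grown vesicles do not recover cleavage on purification or warming. The proportion released is effectively settled when they leave the column.

Use four groups of six wells:

1. Grow TimeSTAMP cells with no asunaprevir. This is your main candidate, as cutting apparently lags enough for some Cre to be packaged.
2. Grow the same cells in 3 µM drug to show what uncleaved material looks like.
3. Express Cre without an anchor to reveal background packaging.
4. If you can build it, express a version with the Synechocystis DnaB mini-intein, including C1A and S155D. It tends to supply more free cargo.

Isolate two days after transfection, pooling wells if signal is weak. Run lysates and particle-matched vesicle lanes. Record free/(free + fusion), but pick the winner by free Cre per particle.

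These expectations rest on sparse blot data, so retain one small incubation check, comparing 0 with 24 hours at 37 °C. Freeze everything else immediately.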